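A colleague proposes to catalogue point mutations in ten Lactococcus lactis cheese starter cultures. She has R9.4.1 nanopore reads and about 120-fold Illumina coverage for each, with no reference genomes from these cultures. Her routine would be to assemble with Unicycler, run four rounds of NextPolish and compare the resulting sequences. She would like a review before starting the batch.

The routine deserves one comparison first. For closely related Salmonella Newport sequenced and assembled this way, inserting the nanopore polisher medaka ahead of NextPolish cuts final errors severalfold, although medaka's own output is far worse than its input. Whether Lactococcus responds alike is an open question. If it does, her routine would leave removable errors posing as mutations.

She should take one or two cultures and finish each assembly twice. One version gets her four NextPolish rounds. The other gets a medaka round, with the model for her basecaller, and then the same four rounds. Medaka adds only minutes.

Next she should align the finished versions with MUMmer and try judging each conflict from both read sets. In runs of one base, where nanopore reads often slip, uniquely aligned Illumina reads deserve more weight. If most conflicts resist judgment, she should omit those sites from her catalogue.

The total error count decides. She keeps her routine if medaka ties or loses, and adds it for all ten cultures if it wins most sites.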